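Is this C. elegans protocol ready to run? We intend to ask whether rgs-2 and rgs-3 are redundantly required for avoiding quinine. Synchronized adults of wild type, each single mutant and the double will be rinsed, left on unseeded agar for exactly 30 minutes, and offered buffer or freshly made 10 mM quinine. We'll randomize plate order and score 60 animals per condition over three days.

Look at the identical wait before your only measurement. It equalizes elapsed time, but a more compromised group may need longer to reach the same state, and its lag then masquerades as loss of function. Brain slices from old rats show this: they seem poor at weakening their synapses four hours after cutting, yet approach young slices when both rest longer.

In your design, the singles will already avoid 10 mM normally, while the double will still respond poorly. That looks just like a redundant requirement, although the double avoids this dose normally by about 60 minutes. You would also miss a peculiarity of these mutants, which is that they become hypersensitive to dilute quinine, the singles by 30 minutes and the double by about 45.

So it needs a time course first, because even a perfectly matched single time can point the wrong way. Test separate animals of every genotype at 10, 30, 45 and 60 minutes, and add 1 mM quinine. Compare each group with wild type deprived for equally long, test the genotype-by-time interaction, and add later points if the double is still improving.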